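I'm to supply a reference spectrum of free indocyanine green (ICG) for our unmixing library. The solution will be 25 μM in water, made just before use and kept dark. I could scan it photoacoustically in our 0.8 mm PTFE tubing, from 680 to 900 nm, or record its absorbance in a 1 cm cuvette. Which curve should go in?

The usual fear is that ICG degrades in water, but a fresh solution kept dark has little chance to. I'm more struck that the tube offers a dilute solute about twelve times more wall per volume. Given enough area, a supposedly inert solid gathers molecules, and the measurement then includes them. Beads used to hold vesicles during RNA loading do this, picking up RNA that gets counted as cargo.

Here the PTFE would collect ICG, and I'd be filing wall-bound dye as free dye. What that does to the spectrum is particular to ICG: it apparently aggregates, moving the peak from 780 to about 800 nm and making the two bands more nearly equal.

So I'll enter the cuvette curve. Before accepting any tube curve, I'll scan water and absorbance-matched copper and nickel sulfate beside the dye in identical tubes. I'll calibrate on copper and check that nickel reproduces its cuvette spectrum, which would clear the scanner. If the dye's cross-section is a ring while the sulfates are filled discs, it has adsorbed, and that curve stays out of the library.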